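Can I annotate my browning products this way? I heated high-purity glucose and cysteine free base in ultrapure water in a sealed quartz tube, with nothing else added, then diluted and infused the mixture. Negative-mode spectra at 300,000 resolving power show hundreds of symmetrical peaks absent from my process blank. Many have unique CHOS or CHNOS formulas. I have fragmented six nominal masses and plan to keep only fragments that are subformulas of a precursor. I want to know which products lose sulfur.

Yes, that plan suits your sample.

Subformula filtering misleads when a mixture contains elements that the assignment leaves out. In a soil extract, for instance, an ion with P, Cl or F can lie within a peak width of a CHOS ion, and the filter throws away the losses that would reveal it. There you would first match measured differences against losses containing those elements.

Your tube held only glucose, cysteine free base and water. Their products can contain only C, H, N, O and S, and your blank accounts for background ions. The search already covers every available element, so proceed normally.

1. Recalibrate the fragment spectra using CO₂ (43.9898 Da) and H₂O (18.0106 Da) losses.
2. Exclude background signals, including any that share an isolation window with your products.
3. Assign precursors and fragments with CHNOS, using a tolerance based on your standards. For strong sulfur precursors, check the full scan for ³⁴S at +1.9958 Da, about 4.5% per sulfur atom.
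4. Link a fragment to a precursor only if none of its element counts exceeds the precursor's. Subtract the two formulas to obtain the loss.
5. Tabulate sulfur-bearing losses, such as H₂S at 33.9877 Da. If a fragment fits several precursors in the window, record its parent as ambiguous.
6. Compare products of similar intensity, because weak ones show fewer detectable losses. A product that barely fragments may still contain sulfur.

Report the results as formulas with putative losses. Browning reactions readily make isomers, so one formula may still stand for several structures, and naming any of them will take separation and standards.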